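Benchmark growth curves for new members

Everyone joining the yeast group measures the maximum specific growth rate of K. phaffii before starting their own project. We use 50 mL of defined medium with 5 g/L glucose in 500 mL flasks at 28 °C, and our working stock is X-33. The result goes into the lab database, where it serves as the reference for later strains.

Always give X-33 histidine for this measurement.

1. Add 40 mg/L sterile L-histidine to the preculture, because this nominal wild type has faulty His4 (C557G) and grows slowly otherwise.
2. Supplement the main culture equally, so that histidine synthesis does not cap its rate.
3. Read OD hourly and fit the exponential slope of ln(OD), which separates rate from lag.
4. Check that a doubled dose is no faster, to show that you added enough.
5. Record wild-type values from Y-11430 (CBS7435), because X-33 carries over 70 further mutations from GS115.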